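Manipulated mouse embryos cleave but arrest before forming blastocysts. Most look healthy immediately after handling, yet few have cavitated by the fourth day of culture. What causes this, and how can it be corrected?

The likeliest cause is suboptimal culture compounded by handling stress, since embryos can look healthy and cleave despite damage that stops them later. Check the timing first: if the zygote stage was day 1, morulae on day 4 are normal, so wait another 24 hours.

Otherwise, work through these causes in order:

1. The medium, oil or gas may be at fault. Use fresh KSOM with amino acids under embryo-tested oil, fully covering the drops, and equilibrate overnight. Verify 37°C and 5 to 6% CO2 independently, aiming for pH 7.2 to 7.4. Use 5% oxygen if available, and culture about ten zona-intact embryos per 20 µL.
2. Handling may be too slow. Work in warm M2, in batches that take under 15 minutes, because KSOM quickly turns alkaline in air. Wash through three drops afterward to remove enzymes, acid or drugs.
3. The manipulation itself may be harmful. For injections, reduce the volume and try a fivefold dilution of freshly purified reagent. For electroporation, reduce the voltage or pulse number. If you are targeting an essential gene, arrest may be the real phenotype, which a nontargeting control will help reveal.
4. The embryos may be poor or sensitive to culture. Arrest at two cells is especially common in some inbred and outbred strains, so compare with B6D2F1 embryos.

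To separate these in one run, divide a batch into untouched, sham-handled and fully manipulated groups of about 20, and score them daily. At least 80% of untouched F1 zygotes should form blastocysts. Failure in all groups points to culture or embryo quality, failure in both handled groups points to technique, and failure only in the last points to the treatment.

If controls still fail, replace the medium and oil together and borrow a proven incubator. If your goal is live pups, transfer embryos to recipient oviducts at the one-cell or two-cell stage while you troubleshoot.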